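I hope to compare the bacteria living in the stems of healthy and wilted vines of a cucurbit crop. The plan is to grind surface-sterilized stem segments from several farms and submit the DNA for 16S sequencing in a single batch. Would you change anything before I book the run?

The usual move is to sequence everything and filter afterward, but co-amplified organelle genes can leave few bacterial reads to keep. Even chloroplast-discriminating V5–V7 primers with size selection clear them only in some tissues. Pilot that combination on three stems and a blank.

Where host reads stay high, supplement the first PCR with blocking oligos matched to your crop's offending organelles, each capped with a 3′ C3 spacer. Success varies across labs, so sequence unblocked controls alongside. Book the full run once a pilot delivers enough bacterial reads.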